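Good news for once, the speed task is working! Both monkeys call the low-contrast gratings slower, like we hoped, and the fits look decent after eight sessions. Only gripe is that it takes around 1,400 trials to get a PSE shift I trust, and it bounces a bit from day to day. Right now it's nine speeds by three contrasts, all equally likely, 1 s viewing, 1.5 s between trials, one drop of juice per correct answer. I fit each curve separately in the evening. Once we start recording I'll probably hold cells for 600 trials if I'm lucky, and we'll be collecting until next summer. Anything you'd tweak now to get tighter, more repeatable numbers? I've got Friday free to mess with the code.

Good news indeed! I'd check the reward rule first: if "correct" means physically faster, you're paying them to cancel the bias by next summer. Rewarding ambiguous trials regardless of choice still leaves mostly one-sided errors elsewhere, so compensating pays. On Friday I'd do this:

1. Fit the curves jointly, with a shared lapse rate, a shared daily decision bias and an explicit contrast shift, fixed at zero for interleaved equal-contrast trials. Pool each contrast's slope across days.
2. Put each contrast's reward boundary at its estimated shift, excluding the decision bias. Update after each trial, steadied by priors from your eight sessions that allow for daily variation. This is lightly tested and can't undo learned compensation, so first check that it recovers known shifts from simulated learners.
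3. Drop the middle contrast for recording, keeping equal-contrast trials, unless you need the shape of the contrast dependence. That gives you 50% more trials per curve.
4. Use about five speeds around each contrast's PSE, plus occasional easy ones to measure lapses. A staircase helps if the PSEs wander, but fixed speeds suit neural comparisons better.
5. Try 500 ms viewing and 1 s between trials, keeping them if thresholds hold. Settle this before recording.

Before changing anything, bootstrap your eight sessions to see whether the daily bounce exceeds sampling noise, then simulate the new design at 600 trials. If single sessions remain noisy, estimate behavior from the whole day, including trials before and after holding the cell. Keep plotting the shift by session so you catch any decline early.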